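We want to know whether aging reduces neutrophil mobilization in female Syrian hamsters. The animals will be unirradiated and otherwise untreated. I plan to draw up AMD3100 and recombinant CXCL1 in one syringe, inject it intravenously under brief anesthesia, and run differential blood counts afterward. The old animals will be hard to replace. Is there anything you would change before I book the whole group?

The shared syringe stands out, because it delivers a CXCR4 inhibitor and a CXCR2 agonist in the same instant. In marrow-reconstituted C57BL/6 mice, simultaneous AMD3100 and CXCL1 causes rapid death, wild-type controls included, although reports from different groups conflict. Giving AMD3100 ahead of CXCL1 causes no noticeable harm. The contrast might come from when the drugs arrive or from how they are administered.

Your hamsters may share neither the sensitivity nor the tolerance, so start small. Consider whether CXCL1 alone would answer your question. If you need both, agree starting doses with your veterinarian, working from the mouse regimen of intraperitoneal AMD3100 at 5 mg/kg, then intravenous CXCL1 at 40 µg/kg 20 minutes afterward.

Compare that sequence with vehicle and each single agent in a few young hamsters, using your intended anesthetic. Keep them in sight throughout, with approved humane endpoints, and count neutrophils beforehand and hourly to three hours. If they stay well and the pair gives the highest counts, confirm tolerance in a couple of old animals and then book the group. If not, rework the dosing before using any old hamsters.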